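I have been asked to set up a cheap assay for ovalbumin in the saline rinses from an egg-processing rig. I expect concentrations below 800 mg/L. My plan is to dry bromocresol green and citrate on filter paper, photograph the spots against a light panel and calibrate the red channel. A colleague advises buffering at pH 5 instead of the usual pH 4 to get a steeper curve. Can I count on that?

No, I can't count on it for ovalbumin. With bovine albumin in saline, on backlit filter paper, that change makes the calibration two to three times steeper. The gain isn't established for other proteins, but it is large enough that simply copying the pH 4 recipe could waste a lot of sensitivity.

One session should settle it. I'll prepare spots with 2.5 mM dye in 10 mM citrate at both pH 4 and pH 5. I'm keeping the citrate low because too much flattens the response in saline. At each pH I'll run 0, 300 and 750 mg/L ovalbumin in triplicate, made up both in clean saline and in protein-free rinse from the rig. Then I'll compare blanks, slopes and straightness.

The rinse needs its own series because buffered samples can read falsely high. If it reads high, I'll strengthen the citrate or lower the pH and retest.

If pH 5 is steeper, stays linear, and gives matching blanks and slopes in both liquids, I'll adopt it. If it brings no gain or bends the line, I'll stay at pH 4.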